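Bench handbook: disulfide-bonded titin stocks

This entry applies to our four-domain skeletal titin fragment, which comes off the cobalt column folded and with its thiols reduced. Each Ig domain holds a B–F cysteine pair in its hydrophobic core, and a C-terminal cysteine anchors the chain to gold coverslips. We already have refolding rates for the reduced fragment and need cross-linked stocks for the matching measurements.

Use copper together with peroxide, because peroxide alone can leave core pairs largely unreacted for days.

1. Remove reductants, which oppose oxidation, and EDTA, which captures copper.
2. Incubate overnight in 1 mM CuCl₂ plus 0.3% H₂O₂ to close most pairs. Try both 4 °C and room temperature, as domains differ.
3. Treat with 20 mM TCEP for 30–60 minutes on ice to recover the anchoring thiol. Well-buried bonds persist.
4. Clear the reagents by size exclusion.
5. Confirm shortened unfolding steps and intact mass, since yield varies and side chains can suffer.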